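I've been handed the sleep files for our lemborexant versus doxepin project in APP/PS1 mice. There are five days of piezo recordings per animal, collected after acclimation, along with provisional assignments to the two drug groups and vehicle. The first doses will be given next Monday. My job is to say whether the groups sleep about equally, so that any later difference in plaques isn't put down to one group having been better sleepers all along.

Can I take these totals at face value? Doxepin and piezo together make me pause, because a mouse on that drug may lie awake, breathing evenly, and be logged as sleeping. Equal readings under different drugs would need EEG/EMG behind them.

But dosing hasn't started. Every file comes from a drug-free mouse, and a group label can't change how the sensor scores it. I have no reason to expect the ordinary scoring error to favor any group, so the piezo values will do.

I'll check for signal dropouts, average the five days within each mouse, and plot whole-day, light and dark sleep by group. Then I'll look at the size of the differences in means against the spread among animals. If the groups are close, the assignments stand. If they're lopsided, I'll rank the mice by sleep and randomize within consecutive sets of three before Monday.

My reply will give those baseline means and spreads, with no correction applied. This job needs no further recordings.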